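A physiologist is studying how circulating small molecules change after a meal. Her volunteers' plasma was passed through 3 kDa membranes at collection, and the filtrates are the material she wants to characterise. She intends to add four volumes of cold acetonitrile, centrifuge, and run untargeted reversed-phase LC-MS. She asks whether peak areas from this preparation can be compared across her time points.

The 3 kDa membrane has already held back albumin and the other carrier proteins. Write a metabolite's amount as T = F + B, free plus bound. If a fraction q of the bound part precipitates, the extract contains T − qB, so variation in q adds noise. In whole plasma, adding formic acid to 1% before acetonitrile improves signal, possibly by shrinking B. In these filtrates B is effectively zero, so the extract contains F whatever q may be. She should add acetonitrile directly and compare peak areas as planned.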